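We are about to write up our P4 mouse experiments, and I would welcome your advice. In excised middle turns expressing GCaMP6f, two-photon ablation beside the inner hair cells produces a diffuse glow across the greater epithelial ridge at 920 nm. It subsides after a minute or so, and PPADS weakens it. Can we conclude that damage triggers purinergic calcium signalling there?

Wounded cochlear epithelium can glow without any indicator, with that same duration and PPADS sensitivity, so your observations leave the question open. Support for this effect is still slim, so measure it on your microscope. Lesion several GCaMP-negative littermates, as it appears inconsistently, keeping turn, depth, power, gain and wound size identical. Test fresh sites before and during PPADS. Compare background-subtracted rises above baseline without dividing by F₀. Conclude calcium if your signal traces expressing cells and both its amplitude and its drug-induced drop clearly exceed the negatives'. Meanwhile, write "PPADS-sensitive fluorescence increase".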